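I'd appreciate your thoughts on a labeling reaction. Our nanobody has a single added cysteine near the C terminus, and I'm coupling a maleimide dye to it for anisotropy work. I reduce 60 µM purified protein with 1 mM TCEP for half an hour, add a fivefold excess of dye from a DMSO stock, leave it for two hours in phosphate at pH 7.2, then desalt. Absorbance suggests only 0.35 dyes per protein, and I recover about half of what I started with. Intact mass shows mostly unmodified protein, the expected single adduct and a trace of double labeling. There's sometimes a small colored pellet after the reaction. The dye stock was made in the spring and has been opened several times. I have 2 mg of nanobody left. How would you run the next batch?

I'd remove the TCEP before coupling and use fresh dye. TCEP does react with maleimides, and you have 1 mM of it against 300 µM dye. The old stock is the next suspect, since repeatedly opened DMSO takes up water and the maleimide hydrolyzes. The pellet may be dye or labeled protein, and losing the latter would lower both recovery and apparent labeling.

Try about 0.2 mg before committing the rest:

1. Reduce as before, with 1 mM EDTA added. Keep it at room temperature and don't extend it, since the trace of double labeling could reflect some opening of the internal disulfide.

2. Pass it through a spin desalting column into degassed phosphate at pH 7.0 to 7.2 with 150 mM NaCl and 1 mM EDTA. Use a cutoff of 7 kDa or below and the recommended loading volume, as nanobodies are easily lost here.

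3. Dissolve new dye in anhydrous DMSO at 10 mM. Immediately add a threefold excess to the desalted protein at 30 to 50 µM, mixing as you go and keeping DMSO below 5%. Freeze spare dye in dry, single-use aliquots.

4. Leave it for an hour in the dark, and check the intact mass. Aim for at least 80% single adduct, adding another two equivalents if needed.

5. Quench with 1 mM cysteine, spin and purify, preferably by size exclusion. Free dye lowers anisotropy and aggregates raise it, so check a gel for fluorescence at the dye front. Correct A280 for the dye's absorbance.

If labeling stays low, look at the mass again. An extra 119 or 305 Da indicates cysteine or glutathione capping, and a dimer indicates incomplete reduction or reoxidation. If a pellet returns, run it on a gel, and switch to a sulfonated dye if it contains nanobody.

Unlabeled nanobody competes for target, so if you remain short of full labeling, ion exchange can often separate the conjugate.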